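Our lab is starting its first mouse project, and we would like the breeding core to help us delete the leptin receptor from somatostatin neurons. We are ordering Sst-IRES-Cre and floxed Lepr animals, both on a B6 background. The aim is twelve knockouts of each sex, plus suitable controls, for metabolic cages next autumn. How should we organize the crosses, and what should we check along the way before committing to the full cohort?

I would use two generations to build the breeders and a third to produce the cohort. First cross Sst-IRES-Cre to Lepr fl/fl, then cross Cre/+; fl/+ offspring to fl/fl. Finally, mate Cre/+; fl/fl to Cre-negative fl/fl, which gives half knockouts and half floxed littermate controls. Allow about three months per generation, including growing the cohort to testing age, so nine to twelve months with validation. Book the metabolic cages now.

One pup in four will be a knockout of a given sex, so you need 48 pups on average, and I would aim for 70. Twelve to fourteen females mated together should provide that in one or two closely spaced rounds. If the knockouts breed poorly, use Cre/+; fl/+ parents and double the numbers.

Keep Cre heterozygous, because this knock-in reduces somatostatin expression, particularly in homozygotes. Even heterozygotes could differ metabolically, so breed a Cre/+ group without floxed alleles, with wild-type littermates. Check the B6 substrains too, since J and N differ in glucose handling.

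Have the core genotype for Cre and the wild-type, floxed and deleted Lepr alleles in every generation. A deleted band in a Cre-negative pup reveals germline recombination, and that family should be dropped. Unexpected severe obesity should prompt the same check, because it may mean a whole-body null.

Before scaling up, cross the Cre to a reporter such as Ai14 and see where it overlaps with Lepr. Then test three or four knockouts and controls for pSTAT3 about 45 minutes after leptin, typically 1 to 5 mg/kg intraperitoneally following a fast, identifying the cells by reporter or Sst in situ hybridization. Whole hypothalamus qPCR could easily miss the loss. Collect weekly weights from these early litters as well.

This Cre also acts in pancreatic delta cells and gut D cells, so a phenotype will not necessarily be neuronal. If you need that claim, plan a follow-up with local viral delivery of Cre-dependent CRISPR against Lepr.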